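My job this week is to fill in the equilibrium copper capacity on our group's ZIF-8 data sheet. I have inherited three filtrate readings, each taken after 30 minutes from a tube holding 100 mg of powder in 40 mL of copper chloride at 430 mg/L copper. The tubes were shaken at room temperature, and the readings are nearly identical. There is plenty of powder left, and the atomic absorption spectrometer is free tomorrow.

A hasty entry could pass off a temporary peak as equilibrium. ZIF-8 can transform and release captured copper, even with spare sorbent, ending perhaps 20–25% lower however well early replicates agree. Labs disagree about this, so I must check ours.

I'll filter samples frequently through two hours, then at 6 and 24 hours, watching for dissolved copper to rebound. Once several late concentrations agree, I'll subtract their mean from 430 mg/L and multiply by 0.040 L/0.100 g. That goes on the sheet, while the inherited result gets labelled "30-minute uptake".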